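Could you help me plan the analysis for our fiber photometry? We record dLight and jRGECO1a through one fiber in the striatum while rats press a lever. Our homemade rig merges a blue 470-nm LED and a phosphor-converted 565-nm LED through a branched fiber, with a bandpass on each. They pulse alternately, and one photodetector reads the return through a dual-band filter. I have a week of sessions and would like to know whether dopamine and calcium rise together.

Test your 565-nm source before analyzing those sessions. Your detector distinguishes the indicators only by pulse timing, just as a single camera would. That LED has an extra emission peak around 425 nm, and a bandpass is not guaranteed to stop it. If it reaches dLight, both traces will share green fluorescence, including its blood-related fluctuations, and may seem to rise together for that reason alone.

First, overlay each LED's whole spectrum on its filter's transmission curve. Check any dichroic downstream too, since your branched combiner will not select wavelengths for you.

Second, and above all, fit a 450-nm longpass after the 565-nm LED. Read a dLight-only sample during those pulses with and without it, subtracting the fiber's background each time. A decrease exceeding normal insertion loss means violet was getting through, and you should rerun the week. I cannot predict the size, which is not well characterized, and many sensors respond only weakly to ligand under violet light.

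Third, dip the fiber into buffer, purified green protein and purified red protein, varying power and pulse length. With E = power × pulse length, set R = E(off-peak)/E(on-peak). For every protein and R, regress buffer-subtracted off-peak readings on on-peak readings. Take the slope at your settings as C.

Fourth, confirm that C(green) is now close to zero. C(red) will probably be several percent, because blue pulses excite jRGECO1a regardless of the longpass.

Fifth, if that contribution is appreciable beside dLight, calculate F470 − C(red) × F565 and only then ΔF/F. Otherwise leave it alone, as subtraction brings noise and neglects absorption by hemoglobin.

Finally, cross-correlate the traces using a few neighboring C values. A negative trough at zero lag warns that you removed too much. Never choose C to abolish the correlation, which may be real. A dopamine-insensitive control sensor can check an ambiguous result.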